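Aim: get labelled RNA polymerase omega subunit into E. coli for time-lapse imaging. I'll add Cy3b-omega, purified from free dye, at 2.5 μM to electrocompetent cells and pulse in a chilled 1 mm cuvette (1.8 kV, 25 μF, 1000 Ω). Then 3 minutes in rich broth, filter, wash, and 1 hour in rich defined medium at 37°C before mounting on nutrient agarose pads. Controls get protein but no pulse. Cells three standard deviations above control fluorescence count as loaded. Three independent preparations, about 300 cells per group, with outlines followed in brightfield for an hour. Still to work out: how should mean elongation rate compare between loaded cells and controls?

Let's list what separates our two groups. Both were chilled, exposed to protein, filtered and mounted, so those effects should largely cancel. But only the loaded cells were pulsed, and only they were selected for brightness.

First we size up the pulse. We have 18 kV/cm, and 25 μF across 1000 Ω gives a nominal time constant of 25 ms, somewhat less once the sample conducts. Ordinary transformation uses about 5 ms. That is a harsh exposure, likely to cause substantial leakage, envelope damage and death. For it to drop out of the comparison, nearly every loaded cell would have to recover within the hour. Transformation hides this problem because we only see survivors, whereas our microscope also counts cells that never grow again.

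Then we apply the fluorescence threshold. The most permeabilized cells tend to admit the most protein. Meanwhile, cells that recover quickly dilute their label by growing, and arrested cells stay bright. Our selection therefore enriches for damage, and even a modest arrested fraction matters. If half the loaded cells stall and the rest grow at 80% of normal, the mean is 40% of control.

Could omega itself slow growth? At 2.5 μM, full equilibration would deliver roughly 1,500 molecules per cell, comparable to or below the native pool of a nonessential subunit. Its effect is probably small beside the pulse.

So we should expect loaded cells to elongate clearly more slowly on average, plausibly at half the control rate or less, with many not growing and some near normal. That would not show that Cy3b-omega is harmful. We should add a pulsed, buffer-only control and compare it with all cells pulsed with protein, before thresholding. We should also report the growing fraction separately from the growers' rate, and try about 200 Ω and 1.0–1.4 kV to obtain more healthy, loaded cells.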